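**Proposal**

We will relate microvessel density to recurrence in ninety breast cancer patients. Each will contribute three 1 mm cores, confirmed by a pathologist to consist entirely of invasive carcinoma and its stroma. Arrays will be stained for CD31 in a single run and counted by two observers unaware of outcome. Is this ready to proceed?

**Review**

I considered whether a lone marker covers everything being totalled, since subtypes that do not display it are recorded as missing. For that to distort a study, the sampled material must contain an appreciable share of those subtypes.

The candidate in breast is the normal lobular capillary, which can be CD36-positive without detectable CD31. Similar vessels occur around in situ lesions. Findings are not uniform across laboratories, but a study including those tissues should check its coverage and count validated vessels with either marker, or risk too low a baseline.

These cores contain only invasive carcinoma, where vessels are predominantly CD31-positive, and no normal baseline enters the analysis. The marker suits the tissue being counted. Proceed with the single CD31 run and blinded scoring as written.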